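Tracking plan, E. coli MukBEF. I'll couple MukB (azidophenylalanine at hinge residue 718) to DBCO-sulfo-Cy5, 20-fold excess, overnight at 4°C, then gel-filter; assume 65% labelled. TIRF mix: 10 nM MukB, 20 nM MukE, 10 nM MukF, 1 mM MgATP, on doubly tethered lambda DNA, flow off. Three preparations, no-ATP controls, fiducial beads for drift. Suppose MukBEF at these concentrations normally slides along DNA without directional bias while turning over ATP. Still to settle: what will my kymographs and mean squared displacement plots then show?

I first wonder whether the label could alter sliding, since the hinge may contact DNA. It would have to disrupt binding or pin the complex to change the picture, and a small, water-soluble dye at one site seems unlikely to do either. At 65% labelling, about 88% of MukB dimers carry a dye and 42% carry two, so I should see most complexes.

Next I consider crowding. About 6.5 nM Cy5 gives noticeable but usually workable TIRF background. Tracking would fail only if bound spots routinely overlapped, and I could then replace some labelled MukB with unlabelled protein while keeping the total constant.

The DNA also fluctuates, which the fiducial beads won't correct. On a well-extended tether, though, that motion is fast and bounded, so it mainly adds an offset to the mean squared displacement and cannot mimic sustained wandering over micrometres. ATP turnover need not impose a direction, and with flow off nothing else pushes the complexes along.

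I therefore expect kymographs with irregular zigzag traces that reverse often and end on bleaching or dissociation. Individual tracks may finish far from their starts, but the mean signed displacement should be near zero. The mean squared displacement along the DNA should rise linearly at short lags, as 2Dt plus a small offset, without the upward curvature of directed transport. It may flatten at long lags as complexes meet tethers or neighbours. The no-ATP controls may also diffuse, with any ATP effect appearing in loading, dwell time or D.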